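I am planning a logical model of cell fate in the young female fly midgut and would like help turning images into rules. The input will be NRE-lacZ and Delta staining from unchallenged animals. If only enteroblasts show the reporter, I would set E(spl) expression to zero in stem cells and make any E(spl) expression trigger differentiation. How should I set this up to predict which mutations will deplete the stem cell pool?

Change the zero before simulating mutations. Stem cells in these guts express E(spl)mα, mβ and m3 under Notch control, even though NRE-lacZ leaves them blank. Given their real expression, your trigger would wrongly make normal stem cells differentiate.

Collect the input with E(spl)mβ-lacZ, which labels stem cells faintly and enteroblasts strongly. Keep Delta to identify stem cells, since reporter positivity will no longer separate the two. Compare reporter-free guts at the same settings, and include stem cells that have no bright neighbour.

Then confirm that Notch RNAi removes the faint label. With a temperature-controlled driver, cross at 18°C and give 3- to 5-day-old adults 7 days at 29°C. Exclude any signal that survives effective knockdown from your Notch readout. The resulting tumours differ in state and neighbours, so do not use them to represent normal stem cells.

Avoid fitting signalling rates to brightness. The readout is qualitative and could reflect either continuous low activity or past pulses. Give the model absent, weak and strong expression states, and allow stem cells to persist in the weak one.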